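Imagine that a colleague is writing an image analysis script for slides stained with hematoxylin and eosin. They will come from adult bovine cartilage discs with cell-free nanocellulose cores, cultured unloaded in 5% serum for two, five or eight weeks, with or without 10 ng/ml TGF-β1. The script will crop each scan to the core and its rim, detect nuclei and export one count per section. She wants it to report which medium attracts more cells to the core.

**1. If the script counts every nucleus correctly, how could its ranking still mislead?**

The crop discards the state of the surrounding articular surface. In this system she should expect untreated discs to have both more erosion and more implant cells, so the script could award first place to the cartilage in the worst condition. Results across labs are mixed, which makes it necessary to look for the pattern on her own slides.

**2. What should the workflow record?**

Above all, it should pair each count with a surface score from the same section. She should scan whole 4 µm central paraffin sections, including the articular surface, and add freshly fixed discs as a baseline. A reader unaware of treatment assigns 0 to a smooth surface, 1 to loss of the thin outer layer, 2 to moderate superficial erosion and 3 to total loss of the surface. Safranin O or collagen II intensity cannot serve as an automated substitute, since both remain strong in eroded tissue.

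The script should retain raw counts and assign a separate cell score: 0 for no cells, 1 for one to four, 2 for five to nineteen and 3 for a confluent layer. Nuclei in the interior of the core belong in their own column.

**3. How should she analyze the output?**

She should plot cells against erosion across several animals, with one panel for each medium and week. Where they rise together and the images show cells trailing from the surface, erosion is a likely confound. Where they are unrelated, or cores carry cells next to intact surfaces, she should investigate outgrowth from the cut edge and direct effects of TGF-β1.

Regressing erosion out could erase real inhibition. By default, including when erosion varies too little for the plots to help, the script should export both unadjusted scores by medium and week, and withhold a count-only ranking whenever the groups differ in erosion.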